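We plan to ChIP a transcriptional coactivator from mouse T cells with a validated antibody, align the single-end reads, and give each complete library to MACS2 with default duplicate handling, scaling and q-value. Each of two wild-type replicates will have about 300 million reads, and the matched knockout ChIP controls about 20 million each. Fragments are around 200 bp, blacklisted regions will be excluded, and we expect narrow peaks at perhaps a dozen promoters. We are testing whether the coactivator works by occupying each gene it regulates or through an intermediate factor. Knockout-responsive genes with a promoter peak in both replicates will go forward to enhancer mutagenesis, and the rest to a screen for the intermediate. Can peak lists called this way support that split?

The split treats a missing peak as evidence of indirect regulation, so the main question is whether an occupied promoter could go uncalled. The validated antibody, knockout controls and blacklist address spurious binding, and requiring both replicates adds stringency. None of them protects against missed sites.

At first sight, 300 million reads should provide ample sensitivity. However, MACS2 by default scales the larger library down to the smaller, here by up to fifteenfold. With 200 bp fragments and an effective genome near two billion bases, a background coverage of about 30 becomes about 2. The Poisson test then treats these scaled values as counts. With so few true peaks, passing the genome-wide q-value is likely to require a height of roughly 13 or 14, or about sevenfold enrichment. A coactivator that crosslinks through other proteins could easily fall below that.

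Duplicate handling narrows the window further. Keeping one read per position and strand caps coverage at about 400, or about 27 after scaling, and compression begins well below that cap. Meanwhile, a chance handful of reads in the sparse knockout can raise the local background and push the threshold towards the ceiling. Real sites could therefore fail in either replicate, and a short list would look reassuringly like the dozen expected.

Scaling the control up would magnify its sampling noise and invite false peaks. Subsampling the wild type would ease saturation but leave sensitivity poor. With comparable depth on both sides, by contrast, enrichment of two- to threefold should become detectable, provided the libraries are complex enough.

Even then, a gene occupied at a distal enhancer could lack a promoter peak and be sent wrongly to the screen.

I would not accept the split from these lists. The knockouts should be sequenced to a usable depth comparable to the wild types before peaks are called, and responsive genes should enter the intermediate screen only if their candidate enhancers, as well as their promoters, show no enrichment.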